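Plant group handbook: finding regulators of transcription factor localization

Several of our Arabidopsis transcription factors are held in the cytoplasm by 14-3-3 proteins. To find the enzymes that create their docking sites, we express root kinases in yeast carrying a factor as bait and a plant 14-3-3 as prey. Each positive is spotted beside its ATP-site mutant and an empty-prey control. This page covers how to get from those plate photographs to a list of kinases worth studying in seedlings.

1. Carry forward all repeatable positives that need the prey, including those whose ATP-site mutant grows. Plant 14-3-3s bind many kinases, and a kinase connecting bait to prey can produce full growth that conceals its phosphorylation of the bait. Mark such hits as unresolved.
2. Look for kinase association with 14-3-3 by co-immunoprecipitation, using both versions. Never reject on this basis, because a binder may phosphorylate too.
3. Express the factor in mammalian cells with working kinase, mutant or vector, verifying similar levels. This comparison isolates what catalysis adds.
4. Immunoprecipitate the factor and normalize its phosphoprotein stain to its total protein. Also capture it on immobilized recombinant 14-3-3 and normalize to input. Both matter, because added phosphate need not improve docking.
5. Select kinases whose working version increases both values over both controls, beyond replicate spread. Score others "not detected", since one new site may barely change the stain.
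6. Titrate both versions in a reporter assay, then perturb the endogenous kinase in seedlings. Overexpression in a foreign host cannot establish what happens in roots.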